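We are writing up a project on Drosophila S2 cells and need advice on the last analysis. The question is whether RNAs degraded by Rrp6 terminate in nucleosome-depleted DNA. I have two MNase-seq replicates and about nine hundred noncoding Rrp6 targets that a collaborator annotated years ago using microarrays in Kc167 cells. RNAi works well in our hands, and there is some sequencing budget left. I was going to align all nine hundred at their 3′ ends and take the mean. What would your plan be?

An Rrp6 target is defined by an experimental response, so its label depends on the cells and the assay that produced it. Some of your entries may not respond in S2 cells. If they end in open chromatin, they could supply the very dip you are looking for. Spend the remaining budget on establishing membership.

Begin with Rrp6 and control RNAi under your MNase culture conditions. Verify the knockdown and sequence replicated, strand-specific, rRNA-depleted libraries. Express coverage per ten million mapped reads, average the replicates, and take (Rrp6 RNAi + 1)/(control + 1) along each locus. Accept entries with a sustained increase of about twofold or more.

Next, compare expression and fold change between accepted entries and the others. Plentiful reads with no increase argue against membership, without proving stability. Sparse reads settle nothing.

Ideally, also segment the ratio with a hidden Markov model that prefers long runs. Remove rRNAs, snRNAs, snoRNAs and signal from the RNAi trigger. Join same-strand pieces, starting with a 450 bp gap and adjusting by RT-PCR. Drop calls shorter than 100 nucleotides or in the lowest third of nonzero knockdown coverage. Count an overlap of at least a quarter of either length as a match to the old list.

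Now make the decisive plot, with all entries, confirmed entries and unconfirmed entries as three curves in unscaled 500 bp windows around each end. Show mRNAs and stable noncoding RNAs alongside, and repeat at neighbouring thresholds.

Answer your question from the confirmed curve. A dip found mainly among unconfirmed entries cannot be assigned to Rrp6 targets. One that survives needs checking against nearby genes and nuclease preference. Finally, compare your coordinates with independently mapped ends, and report a flat result as no well-defined depletion, because ragged termination can hide it. Support for this precaution comes from limited yeast work, so let your own curves establish its importance in flies.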